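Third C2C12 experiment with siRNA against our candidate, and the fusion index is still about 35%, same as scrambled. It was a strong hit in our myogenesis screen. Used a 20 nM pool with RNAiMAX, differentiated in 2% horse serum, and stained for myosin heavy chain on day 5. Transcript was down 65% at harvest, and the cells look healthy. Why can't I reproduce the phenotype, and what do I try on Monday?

The likeliest explanations are an off-target screen hit or too little knockdown when it matters. After three consistent negatives I lean toward the first, but 65% at day 5 cannot separate them: the remaining protein may be enough, and you haven't measured it during commitment and early fusion. A third possibility is that day 5 hides a delay because controls have plateaued.

On Monday, I would set up one experiment covering all three:

1. Test the exact screen reagent, your current pool and three or four individual siRNAs, including sequences absent from the screen. Match the screen's cell stock, density, transfection timing and serum lot where possible.
2. Include a nontargeting control and siRNA against Myog or Mymk, to show that your assay can detect reduced fusion.
3. Reverse transfect at 20 and 50 nM with matched controls, seeding to reach about 90% confluence at the serum switch 24 to 48 hours later. Use low-passage cells.
4. Collect RNA and, if you have an antibody, protein on days 0 and 2. Aim for at least 80% depletion by the serum switch, since later loss could miss an early role. If you fall short, transfect a day earlier or add a second transfection next time.
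5. Fix on days 2, 3 and 5. Score fusion index, nuclei per myotube, the myosin-positive fraction and total nuclei, plus whatever the screen measured.

If two or more independent siRNAs give a phenotype that tracks knockdown, the hit is probably real, and rescue with an siRNA-resistant cDNA will confirm it. An effect confined to early days means altered timing. If only the screen reagent works despite equal depletion by others, it is almost certainly off-target.

If depletion stays partial, use CRISPR with two guides in pooled cells, since C2C12 clones vary widely in fusion. If the protein is gone before the switch and fusion is normal, I would move on.

Before plating, look at the original screen images. Low cell counts or an edge position can easily masquerade as a fusion defect.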